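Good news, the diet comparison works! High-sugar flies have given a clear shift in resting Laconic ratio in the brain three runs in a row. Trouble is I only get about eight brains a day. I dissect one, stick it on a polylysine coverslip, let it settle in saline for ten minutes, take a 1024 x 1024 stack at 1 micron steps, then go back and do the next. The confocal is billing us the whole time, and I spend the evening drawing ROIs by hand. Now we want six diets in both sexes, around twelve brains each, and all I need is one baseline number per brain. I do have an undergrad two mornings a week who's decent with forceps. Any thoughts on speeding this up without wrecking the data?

Since you only need a baseline, try fixing the brains, which takes dissection off the confocal clock. Relative differences in resting Laconic ratio can survive brief cold fixation. Have your undergrad dissect in PBS at a consistent time of day, putting each brain straight into ice-cold 4% paraformaldehyde for a set 30 to 45 minutes. Rinse, mount in one medium with diets mixed and coded, and image the sensor's own fluorescence.

This works for genotype comparisons in mushroom bodies, but your diet effect may shrink. First run control and high-sugar flies with the new workflow, plus brains bathed in 40 mM lactate or PBS before fixation. Lactate should lower YFP/CFP. Storage life is uncertain, so image that day, or keep slides dark at 4°C overnight with those controls.

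If the shift is lost, stay live, with your undergrad mounting four to six brains per coverslip while you image. Match settling times in sugar-containing saline, record dissection times and reimage the first brain last. If it has drifted, use smaller batches.

For one mean ratio, 256 x 256 pixels with 3 to 5 micron steps should be plenty. Collect both channels simultaneously and use saved stage positions, aiming for a minute or two per brain. Test this tonight by downsampling existing stacks.

Replace hand drawing with a Fiji macro that subtracts background, thresholds the summed channels, excludes saturated pixels and reports one ratio per brain. Check it against your manual results and glance over the saved masks.

Your 144 brains would take six mornings at 24 each, or about three weeks with your helper, plus a spare week for losses. Include two brains from every diet and sex combination each morning, and treat day as a block in the analysis. Stagger the diet start dates too, so age and exposure match. When working alone, dissect smaller batches before short bookings.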